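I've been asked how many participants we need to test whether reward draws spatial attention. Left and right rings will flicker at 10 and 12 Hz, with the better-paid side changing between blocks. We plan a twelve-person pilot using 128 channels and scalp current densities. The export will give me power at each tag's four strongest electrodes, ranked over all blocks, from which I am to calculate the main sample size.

Before doing any arithmetic, I should ask what that effect size would represent. It describes change at the top of a distribution. A hill can gain a great deal of ground without getting taller, and a measurement at its top will then record almost nothing.

My hill is the flicker response, and reward is what might reshape it. If the four electrodes miss the change, I'll get too small an effect and either request far too many people or advise dropping a sound project. Ranking over all blocks prevents circularity, but doesn't put the electrodes in the right place.

Attention effects on lateralized flicker can be ipsilateral even while the response is greatest contralaterally. Whether spreading explains this is untested. The loss of sensitivity is also unknown, and some effects are contralateral, so I can't apply a correction factor.

I'll request all 128 channels and specify a whole-scalp cluster permutation test of high-reward minus low-reward maps. It will use a p < .05 cluster-forming threshold, neighbours spanning the midline, at least 1,000 sign flips of whole participant maps, and correction for two tags. Any pilot effect size will use electrodes defined for each person from the other eleven, to avoid inflation. Since twelve people give only a rough estimate, I'll set recruitment by simulating the whole-scalp test over a range of effect sizes.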